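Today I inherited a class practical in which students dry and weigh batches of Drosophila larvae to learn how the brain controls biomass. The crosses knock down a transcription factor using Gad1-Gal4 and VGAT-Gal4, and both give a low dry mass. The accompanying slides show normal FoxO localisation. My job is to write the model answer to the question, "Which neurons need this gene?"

Answering "GABAergic neurons" could merge two separate causes into one. These lines cover different larval populations, neither wholly GABA-positive, and VGAT-Gal4 alone takes in the insulin-producing cells, which control growth. Normal FoxO cannot acquit those cells.

I will add an Ilp2-Gal4 knockdown, then shield them in the VGAT-Gal4 cross using Ilp2-LexA and LexAop-Gal80, confirming reporter loss there. If mass returns to that of same-sex matched controls, they are implicated, while a partial return suggests several sites. For now, my answer reads "Gad1-Gal4-expressing cells, with insulin-producing cells still to be tested."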